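When does failing to find a cell mean that it's gone? I've read that receptor-binding probes can miss impaired T cells in tumors, although the cells still respond when stimulated. Their receptors are probably too scarce or weak for stable binding.

Likewise, when the brain's microglia develop without the actin regulator Arp2/3, some lose much of the surface marker used to collect them. Nobody knows why, and it is wise to check sections with an independent marker. The cases share a pattern, if not a mechanism: altered cells slip past their usual identifier.

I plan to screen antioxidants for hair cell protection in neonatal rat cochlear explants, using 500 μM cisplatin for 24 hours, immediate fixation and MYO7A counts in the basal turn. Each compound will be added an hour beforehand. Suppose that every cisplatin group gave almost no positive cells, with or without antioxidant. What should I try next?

I'd be tempted to raise the antioxidant doses. But MYO7A is my only identifier, like their probe or surface marker, and the cells under cisplatin are the ones liable to lose it. I could discard compounds for failing to prevent deaths that never happened.

In neonatal mouse explants, this exposure nearly abolishes MYO7A staining while sparing almost all hair cells, probably by inhibiting protein synthesis. Staining largely returns after 24 hours without drug. I can only suspect that rats behave alike.

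So I'd first stain with phalloidin and a nuclear dye, counting bundles or cuticular plates above intact nuclei regardless of MYO7A. Parallel explants would get a day's washout, which should restore staining without changing structural counts if the suspicion is right. I'd then find a dose that truly kills, starting near 100 μM, and repeat the screen with structural scoring.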